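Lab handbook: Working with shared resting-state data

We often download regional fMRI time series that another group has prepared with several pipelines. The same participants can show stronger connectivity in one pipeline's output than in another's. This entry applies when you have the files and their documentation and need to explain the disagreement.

1. Subtract each pipeline's filtered and unfiltered series, because labels can be wrong. ABIDE's NIAK variants are identical, although its other three pipelines really were band-passed. A maximum absolute difference of zero means the option did nothing.
2. Plot power spectra, because duplicates could both be filtered. Look for attenuation above the upper cutoff, since drift removal also suppresses low frequencies.
3. Match filtering and recompute within-subject gaps in z = arctanh(r). The change estimates the mismatch's contribution.
4. Only then investigate documented differences, because a large gap will probably survive.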